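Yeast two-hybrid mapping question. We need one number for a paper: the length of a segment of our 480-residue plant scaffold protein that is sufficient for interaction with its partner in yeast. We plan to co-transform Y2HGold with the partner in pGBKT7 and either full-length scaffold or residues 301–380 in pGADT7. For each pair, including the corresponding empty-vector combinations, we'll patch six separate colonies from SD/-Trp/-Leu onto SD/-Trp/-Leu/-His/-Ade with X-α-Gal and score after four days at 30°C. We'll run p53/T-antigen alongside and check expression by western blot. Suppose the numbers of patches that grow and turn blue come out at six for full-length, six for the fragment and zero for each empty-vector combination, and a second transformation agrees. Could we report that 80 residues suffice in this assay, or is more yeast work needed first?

The first place this result could mislead is at transformation, where a colony might carry a rearranged plasmid or a host mutation that switches on the reporters. Such events are sporadic and would not plausibly explain six of six colonies in two transformations. Because the colonies come from SD/-Trp/-Leu, they have not been preselected for reporter activity either.

Once expressed, the partner could activate transcription alone, or the excised fragment could bind the Gal4 DNA-binding domain or the promoters. The blank empty-vector combinations exclude both, with the western blot checking expression. The fragment might be clipped in the cell, but any active piece would still lie within residues 301 to 380, so sufficiency would hold.

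In the nucleus, a yeast protein could bridge the pair, or the fragment could expose a surface that is buried in the intact scaffold. These possibilities would matter for a claim of direct binding or of the native interface, but the proposed statement is limited to interaction in this assay. Likewise, a shorter segment or a second site might also work, which bears only on whether the region is minimal or necessary.

On the plate, leaky HIS3 expression or a heavy inoculum can mimic growth. Here, however, adenine selection and blue colour are also required, four days is a normal scoring time, and the negative controls are patched the same way. The count is also right, since 301 to 380 inclusive is 80 residues.

Given those outcomes, no more yeast work is needed. The paper can state with high confidence that an 80-residue segment, residues 301 to 380, is sufficient for interaction with the partner in the yeast two-hybrid assay.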